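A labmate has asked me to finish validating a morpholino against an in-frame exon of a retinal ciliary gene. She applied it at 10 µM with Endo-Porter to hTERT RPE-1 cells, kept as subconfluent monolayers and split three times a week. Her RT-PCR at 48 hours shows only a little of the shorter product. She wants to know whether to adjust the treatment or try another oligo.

Is there any reason to wait this out? There would be in mature retinal organoids, where skipping can grow over several weeks, possibly because the oligo enters slowly and then stays in cells that no longer divide. But these cultures are split three times a week. They are proliferating in a single exposed layer, and every division dilutes the morpholino they have taken up. A month's wait after one dose should only weaken the signal.

So 48 hours is a reasonable readout, and I'll troubleshoot in the ordinary way. I'll check delivery with a fluorescent control morpholino, looking for diffuse signal inside the cells, and adjust Endo-Porter if needed. Next I'll run a short concentration series with matched control oligo and a viability assay, harvesting at 48 and 72 hours. Percent skipping is 100 × skipped / (skipped + full-length).

I'll keep the lowest well-tolerated concentration that gives enough skipping. If delivery is good and none does, I'll tell her to try the other splice site.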